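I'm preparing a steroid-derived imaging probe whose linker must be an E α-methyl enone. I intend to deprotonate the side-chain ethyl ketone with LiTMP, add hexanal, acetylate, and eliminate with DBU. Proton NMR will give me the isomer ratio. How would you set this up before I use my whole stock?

Keep the enolate cold, using an internal probe: 30 minutes at −78 °C, 20 at −50 °C, then back to −78 °C for hexanal. DBU doesn't guarantee E. Complex polyketide ethyl ketones give excellent E selectivity on that schedule, but roughly a quarter Z when enolized above −30 °C. Examples are few and your steroid may differ, so take two small portions through elimination, one cold and one warmed above −30 °C, and compare crude NMR spectra. If warming adds Z, use the cold schedule for your whole stock.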